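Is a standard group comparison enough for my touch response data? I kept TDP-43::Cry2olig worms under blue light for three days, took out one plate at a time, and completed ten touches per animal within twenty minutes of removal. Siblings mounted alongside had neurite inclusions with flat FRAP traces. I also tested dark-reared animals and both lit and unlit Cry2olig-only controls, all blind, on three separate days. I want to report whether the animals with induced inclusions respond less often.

**Accepted answer:** A rushed report can describe worms as having inclusions when they have already lost them, but that takes hours of darkness before testing. Flat FRAP traces would offer no protection there, since these structures can stay immobile for six hours and then clear at around twelve. Labs do not all agree on this, so image your own line after the relevant wait if you ever introduce one.

You finished within twenty minutes and saw inclusions in siblings at the same time. Your description is sound, and you can use the standard comparison without measuring a decay curve.

Calculate the fraction of touches that drew a response for each worm, then average by plate. Estimate the difference between lit and unlit fusion plates, accounting for day, and compare it with the corresponding difference for Cry2olig alone. The unlit fusion group is the right baseline because the construct can impair neurons even without induction. Give the effect size and confidence interval, and state the twenty-minute interval in your methods.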